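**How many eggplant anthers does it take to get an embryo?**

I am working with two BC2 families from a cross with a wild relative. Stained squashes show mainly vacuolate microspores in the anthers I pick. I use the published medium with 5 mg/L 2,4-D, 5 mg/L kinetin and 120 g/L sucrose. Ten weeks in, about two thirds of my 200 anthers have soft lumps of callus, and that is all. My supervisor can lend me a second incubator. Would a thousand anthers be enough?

**Best answer**

The natural first move is to fill that incubator, on the assumption that embryos are simply rare. But plentiful callus from well-staged anthers, with no embryos, suggests that the medium does not suit your genotypes. A thousand more will probably do the same thing. Such material can make embryos directly on a low-sugar, auxin-free medium, so try that first.

1. Make up half-strength MS with vitamins (2.2 g/L), with 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Use the whole recipe, because nobody can yet credit the hormone alone.
2. Keep staging each genotype under the microscope. Pick buds from young plants, refrigerate them at 4 °C for 24 hours and surface-sterilise them.
3. Lay the anthers concave side down. Per genotype, use three replicates of 15 on the new medium and the same on your current one.
4. Keep them dark at 35 °C for eight days, then at 25 °C with 16 hours of diffuse light a day.
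5. Once induction is over, transfer every 15 days to R medium, which is 4.55 g/L R basal preparation, 30 g/L sucrose, 0.1 mg/L kinetin and 8 g/L agar.
6. Watch from the first week, and section some globular structures to verify them. Torpedo and cotyledonary embryos may appear by one month. Log callus separately, and ignore any at the cut filament.
7. Grow cotyledonary embryos on the step 1 medium with the zeatin riboside omitted.
8. Check the plants by flow cytometry and with markers heterozygous in the donor. Diploids may have doubled spontaneously, in which case heterozygosity should be below about 5%.

Now you can answer your question by dividing the embryos you want by normal embryos per plated anther. At 0.3, for example, 60 embryos would take 200 anthers. Use your own figure, as this recipe rests on one family in one laboratory.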